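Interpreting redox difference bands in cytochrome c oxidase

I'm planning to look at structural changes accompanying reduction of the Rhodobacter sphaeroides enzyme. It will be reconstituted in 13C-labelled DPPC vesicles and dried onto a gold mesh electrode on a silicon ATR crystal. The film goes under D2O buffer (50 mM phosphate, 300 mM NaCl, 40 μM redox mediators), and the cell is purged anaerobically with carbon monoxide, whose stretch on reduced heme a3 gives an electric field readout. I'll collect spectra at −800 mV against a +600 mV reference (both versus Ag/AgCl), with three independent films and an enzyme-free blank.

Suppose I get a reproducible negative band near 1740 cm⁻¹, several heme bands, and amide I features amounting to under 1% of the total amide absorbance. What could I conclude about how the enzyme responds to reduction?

Let's write down our two states. At +600 mV the enzyme is oxidized and does not bind CO, while at −800 mV it is reduced with CO on heme a3. Our difference therefore includes ligation. Could that dominate? CO will alter some heme a3 modes and nearby residues, but it is a small ligand entering an existing pocket, whereas reduction changes four metal centres. Heme, carboxyl and small amide changes also accompany reduction without CO. It matters for assigning individual bands, but is unlikely to create this overall pattern or conceal a large rearrangement.

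Could 1740 cm⁻¹ instead be lipid ester, changing as the film swells? Carbon-13 labelling moves the DPPC carbonyl down by roughly 40 cm⁻¹, and the blank checks for lipid and mediator responses. A little native lipid may remain, but a protonated carboxyl side chain is the likelier source.

We can conclude that the hemes are reduced and that a protonated Asp or Glu responds, most plausibly Glu286, although that assignment would need a mutant. The negative band means deprotonation or a changed environment. A neighbouring positive lobe would favour altered hydrogen bonding, while carboxylate gains near 1560 and 1400 cm⁻¹ would support deprotonation. Amide I changes below 1% indicate small, local backbone adjustments with the secondary structure essentially retained. We should report these as the changes from the oxidized to the reduced, CO-bound enzyme.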